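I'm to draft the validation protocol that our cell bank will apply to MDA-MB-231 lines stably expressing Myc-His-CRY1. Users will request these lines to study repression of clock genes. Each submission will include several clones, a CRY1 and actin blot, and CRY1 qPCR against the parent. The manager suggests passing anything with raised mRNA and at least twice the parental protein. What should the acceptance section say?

A quickly written twofold rule could fail a working line. These cells can carry over tenfold more CRY1 mRNA and repress their targets while holding less total CRY1 protein than the parent. Nobody knows how often, so I'll have submitters test the relationship in their own clones.

I'll require several independent transfectants and several empty-vector clones, all in one culture format. Without the controls, I could mistake naturally low clock output for a transgene effect.

The blot must use equal protein and show the slower, tagged band. Submitters will report that band, the endogenous band and their sum, normalized to actin. They will also measure DBP mRNA in repeat cultures, with lower PER1 and PER2 and higher BMAL1 protein as support.

Abundance can serve as a guide if DBP falls only with extra protein. If controls vary as much as transfectants, I'll suggest pools or inducible expression. My first draft will advance every clone with a tagged band and accept those with reproducible DBP repression, with no protein minimum.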